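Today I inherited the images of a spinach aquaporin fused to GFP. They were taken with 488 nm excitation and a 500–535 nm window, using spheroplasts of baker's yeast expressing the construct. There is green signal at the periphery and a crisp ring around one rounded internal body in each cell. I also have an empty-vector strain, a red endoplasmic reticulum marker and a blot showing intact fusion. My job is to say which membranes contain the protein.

An internal green ring would make me hesitate in leaf cells, where chloroplast autofluorescence can mimic a labeled envelope at these wavelengths. There I would need lifetime or spectral evidence that the ring was GFP. But only the gene came from spinach. These cells are yeast and have no chloroplasts, so that source of false rings is absent and ordinary marker colocalization is the right approach.

I will begin with the routine empty-vector control at matching power, gain and display settings, and choose an exposure that avoids saturating the fusion signal.

Next, I will introduce the red endoplasmic reticulum marker. A single internal ring in yeast is often the nuclear envelope, which is continuous with the reticulum, and overexpressed membrane proteins commonly accumulate there. A DNA stain will show whether the ring encloses the nucleus. If it does not, I will label the vacuolar membrane with an FM4-64 pulse and chase, using cells without the red marker.

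I will then acquire the channels sequentially, check bleed-through with singly labeled cells, and take short stacks so that I can follow each ring through its depth. Line profiles across the rings will show whether the green and marker peaks coincide. I will repeat this with several independent transformants, including dim cells, since heavy expression can alter trafficking.

The periphery needs its own comparison because cortical reticulum lies just beneath the yeast plasma membrane. I will check whether the green outline follows the gaps in the reticulum marker or runs with a plasma membrane marker.

Finally, I will report the compartments whose markers match, citing the blot as evidence that the tag remains attached. If the ring surrounds the nucleus and follows the reticulum marker, I will call it perinuclear endoplasmic reticulum and finish the figure with our usual confocal settings.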